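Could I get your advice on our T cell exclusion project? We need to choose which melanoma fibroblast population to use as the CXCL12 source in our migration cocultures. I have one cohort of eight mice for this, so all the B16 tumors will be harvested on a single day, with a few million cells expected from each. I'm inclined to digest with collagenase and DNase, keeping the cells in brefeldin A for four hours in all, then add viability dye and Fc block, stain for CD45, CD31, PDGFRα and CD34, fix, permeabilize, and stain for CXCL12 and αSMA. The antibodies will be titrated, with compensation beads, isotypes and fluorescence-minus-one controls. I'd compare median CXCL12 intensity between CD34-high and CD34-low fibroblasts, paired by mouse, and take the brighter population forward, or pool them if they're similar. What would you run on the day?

You need the population that makes CXCL12, and staining shows which cells hold it. CXCL12 sticks to heparan sulfate and is internalized through its receptors, so a fibroblast can carry protein made by its neighbors, while a strong producer may export it promptly and retain little. Brefeldin helps, but four hours of accumulation in freshly digested cells may be small against that existing pool. I can't tell how large the effect would be, but it could flatten a real difference and lead you to pool a producer with a nonproducer. Isotypes and fluorescence-minus-one controls wouldn't expose it, because the borrowed protein is real CXCL12.

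Your other choices look sound. CD31 exclusion removes CD34-positive endothelium, PDGFRα should separate fibroblasts from most melanoma cells, and pairing absorbs much of the variation in digestion. Fibroblasts are scarce in B16, perhaps only thousands per tumor, which makes a secretion ELISA on each subset doubtful. A few hundred cells should suffice for transcript measurement, though, and captured protein cannot contribute to that. The opportunity largely disappears once your only cohort is fixed.

On the day, run your panel, but divert about a third of each sample after surface staining and before fixation. Sort live CD45-negative, CD31-negative, PDGFRα-positive cells into CD34-high and CD34-low fractions, collecting equal numbers directly into lysis buffer for Cxcl12 RT-qPCR against two reference genes. Compare them paired by mouse and take forward the population with consistently higher transcript, even if the staining medians are similar or disagree. Pool them only if both transcript and protein are similar.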